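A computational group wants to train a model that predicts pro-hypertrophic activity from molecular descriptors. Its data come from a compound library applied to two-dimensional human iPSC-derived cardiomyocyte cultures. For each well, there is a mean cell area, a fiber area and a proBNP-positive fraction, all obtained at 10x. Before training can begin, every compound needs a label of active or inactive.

Consider how each number arises. A stimulus first raises NPPA and NPPB transcription. A cell counts as proBNP-positive only when its peptide staining crosses a cutoff, so two- to fivefold induction can leave the count unmoved. Area requires a further event, visible spreading, which these flat, immature cells may not show. Image-based labels would therefore teach the model that moderate actives are inactive.

It follows that every compound needs its label from the transcripts, measured by qPCR at 24 hours. Each cycle ideally doubles the product, making starting abundance proportional to 2^−Cq. Correcting for input gives ΔCq = target Cq − mean Cq of ACTB and 18S. Dividing by vehicle gives fold change = 2^−(ΔCq treated − ΔCq vehicle).

"Inactive" asserts an upper bound. Both genes' upper confidence limits, across independent differentiations, must therefore fall below a threshold derived from vehicle noise, with endothelin-1 and 10 nM bryostatin-1 both responding. Leave uncertain compounds unlabeled until retested.

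These labels describe signaling and do not establish enlargement. Imaging sensitivity is poorly characterized across lines, so check yours against bryostatin-1.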